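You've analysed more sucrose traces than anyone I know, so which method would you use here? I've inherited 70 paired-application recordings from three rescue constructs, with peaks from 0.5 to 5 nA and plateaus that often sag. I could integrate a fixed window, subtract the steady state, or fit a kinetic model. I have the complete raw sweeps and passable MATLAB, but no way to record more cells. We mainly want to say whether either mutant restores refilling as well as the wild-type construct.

I'd subtract the steady state and use a fixed window as a cross-check. A window alone counts ongoing refilling as pool, while sagging plateaus and clamp error make kinetic parameters hard to trust.

1. Blind the files and set exclusions for leak and series resistance first. At 5 nA, just 5 MΩ uncompensated costs 25 mV. Constant resistance can inflate recovery, but sucrose itself can raise it, shrinking the second response. If there are test steps before each application, compare the rise across constructs and see whether your conclusion survives correcting traces as I/(1 − I × R/V), using magnitudes, uncompensated R and driving force V. Otherwise, state that it went unchecked.

2. Baseline each response separately. Take the plateau as the mean over the last 0.5 seconds of sucrose, subtract it, and integrate the transient above it with trapz, using identical rules throughout. Flag responses still falling steeply at the end.

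3. Divide the second charge by the first for each cell, and call it relative recovery. Plot that against first response size, and report initial charge too, since a small pool suffers less clamp error and can recover the same fraction with less refilling.

4. Repeat with an earlier plateau estimate and with the uncorrected window. If the conclusion holds, the sag isn't driving it. If it changes, report both and check whether sag differs by construct.

5. Estimate each mutant's difference from wild-type rescue with a confidence interval, accounting for culture (fitlme will do this).

Decide beforehand what shortfall would matter, perhaps 15 percentage points. You can claim comparable rescue only if the interval excludes that shortfall, which a nonsignificant difference alone doesn't establish.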